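Twelve percent sucrose goes into the standard eggplant anther medium, I read today. Some genotypes produce only unorganised tissue on it, yet form embryos on a leaner recipe with different hormones. The responsible ingredient hasn't been identified.

I also read that shrinking all charges by one factor in molecular simulations can describe magnesium adequately while underbinding calcium, probably because bound calcium retains more charge. Both are cases of a house recipe making one candidate look worse than it is.

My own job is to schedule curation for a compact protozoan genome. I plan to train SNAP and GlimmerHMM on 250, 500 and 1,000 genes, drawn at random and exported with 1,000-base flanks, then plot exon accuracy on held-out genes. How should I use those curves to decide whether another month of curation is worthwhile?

Every point rests on one processing choice, which may hold one program much further below its potential than the other. The programs are my genotypes or ions, and the flank is my recipe. SNAP's long-flank penalty happens to grow with the training set, reaching roughly ten points, while GlimmerHMM is largely indifferent. Why is unknown. SNAP's curve could look flat, and I'd stop curating too soon.

Since flank length can weigh as heavily as gene number, I must tune it per finder before reading any plateau. At each training size I'll try 250, 500 and 1,000 bases, select on separate tuning genes, and check stability by resampling. I'll budget curation from those tuned curves.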